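New yeast histones carry an acetyl group on lysine 56 of H3. At a repaired DNA break, this tag may never visibly increase despite ongoing histone deposition, probably because it is promptly removed. The general difficulty is that what accumulates records only the difference between addition and removal.

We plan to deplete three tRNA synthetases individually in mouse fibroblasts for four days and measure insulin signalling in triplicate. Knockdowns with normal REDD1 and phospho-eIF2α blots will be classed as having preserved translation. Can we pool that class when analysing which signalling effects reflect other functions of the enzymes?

The grouping treats accumulated material as a measure of production, although loss shapes it too.

- The histone tag corresponds to REDD1.
- Deposition corresponds to translation.
- Tag removal corresponds to REDD1 breakdown.

The match doesn't give the direction of error. That comes from human cancer cells, where sustained synthetase depletion can lower synthesis about 70% with neither marker responding. The cause is unknown and the evidence narrow, so in fibroblasts this is a suspicion. Still, pooling could mix healthy and severely impaired translation.

Settle it before grouping. On day four, give each knockdown [³⁵S]methionine/cysteine for two hours, and compare acid-precipitable counts per cell with non-targeting controls after subtracting a cycloheximide background. Classify targets by that value. For any deficit, titrate cycloheximide to comparable inhibition over four days, renewing it daily, and test whether the insulin response changes in the same way.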